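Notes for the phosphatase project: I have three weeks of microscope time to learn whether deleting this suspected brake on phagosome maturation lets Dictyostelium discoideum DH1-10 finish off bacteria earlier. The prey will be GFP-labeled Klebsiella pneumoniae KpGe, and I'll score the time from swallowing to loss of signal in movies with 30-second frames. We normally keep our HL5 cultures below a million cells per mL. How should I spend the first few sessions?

I'll spend two of them on the parent alone. At our usual density I expect a half-life of a few minutes, and an improvement on that could vanish between frames. DH1-10 taken from HL5 at 2–5 × 10⁶/mL needs about a quarter of an hour to darken half its KpGe, which would give the knockout space to show itself. Crowded growth probably accounts for that, but our stock has to demonstrate it.

In each session I'll compare cultures at roughly 7 × 10⁵ and 3 × 10⁶/mL, using equal numbers of amoebae and one tube of bacteria. I'll time about 30 bacteria apiece and count how many each amoeba eats.

If our usual cells turn out slow, nothing needs changing. If only the crowded ones are slow, with appetite intact, I'll switch to those. If neither is slow, or crowding spoils feeding, I'll try sparse cells with quicker frames and more events.

The remaining sessions go to parent and knockout together, counted and harvested at the same chosen density.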